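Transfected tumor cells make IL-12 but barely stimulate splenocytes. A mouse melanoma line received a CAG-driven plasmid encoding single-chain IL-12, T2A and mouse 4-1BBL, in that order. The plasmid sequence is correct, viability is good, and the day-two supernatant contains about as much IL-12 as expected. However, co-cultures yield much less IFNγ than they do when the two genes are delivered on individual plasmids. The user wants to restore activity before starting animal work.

Suspect missing surface 4-1BBL, and stain unpermeabilized cells to confirm it. When this type II ligand follows IL-12 and T2A, the fraction of positive cells can fall roughly a hundredfold with little change in secretion. A good ELISA cannot exclude this fault.

The fix is to move the ligand to the front.

1. Put full-length 4-1BBL immediately after the Kozak sequence. Retain its signal anchor, delete its stop codon and add no signal peptide.
2. Add T2A. Its remnant on the ligand matters far less than losing display.
3. Finish with single-chain IL-12 and a stop codon, keeping the p40 signal peptide and omitting that of p35.
4. Repeat flow cytometry and ELISA at about 48 hours against the individual plasmids, matching total DNA mass.
5. Repeat the co-culture, and immunoblot for uncleaved product if activity remains low.

IFNγ may stay severalfold below the two-plasmid control. That alone does not justify abandoning a construct that expresses both proteins, since it may still work in animals. Evidence for the order effect covers only one cell line, so confirm recovery in yours.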